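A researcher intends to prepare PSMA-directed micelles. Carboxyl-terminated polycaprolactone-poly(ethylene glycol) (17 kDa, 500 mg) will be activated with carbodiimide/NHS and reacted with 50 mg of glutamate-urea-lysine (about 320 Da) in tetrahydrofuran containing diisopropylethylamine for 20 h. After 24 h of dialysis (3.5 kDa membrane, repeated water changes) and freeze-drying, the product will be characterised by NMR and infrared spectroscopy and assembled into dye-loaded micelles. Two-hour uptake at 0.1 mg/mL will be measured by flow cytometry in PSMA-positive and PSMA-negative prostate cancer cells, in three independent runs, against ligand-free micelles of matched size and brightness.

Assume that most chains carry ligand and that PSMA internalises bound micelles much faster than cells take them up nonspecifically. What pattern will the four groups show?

Consider what happens to a ligand molecule that fails to couple. You start with about 156 µmol of ligand and 29 µmol of polymer, so most remain free, and they could mimic attached ligand in the spectra or compete for PSMA. Once in dialysis, however, this small, charged molecule prefers water to the polycaprolactone core and readily crosses a 3.5 kDa membrane. Each water change removes most of what remains.

At 0.1 mg/mL, your cells see roughly 6 µM polymer, mostly carrying ligand. Free ligand would be about 25 µM without purification, but only roughly 25 to 250 nM after a plausible hundredfold to thousandfold clearance. Serious competition would probably need micromolar levels against multivalent micelles, and such a small residue would barely affect the spectra.

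The micelle also has to survive dilution and two hours with cells. Polycaprolactone blocks exchange and hydrolyse slowly, so it should arrive intact, bind and enter while PSMA recycles to the surface.

Expect clearly the highest fluorescence in PSMA-positive cells given targeted micelles. The other three groups should be low and broadly similar, with targeted and ligand-free micelles about equal in PSMA-negative cells. Compare formulations within each line, since their nonspecific uptake may differ.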